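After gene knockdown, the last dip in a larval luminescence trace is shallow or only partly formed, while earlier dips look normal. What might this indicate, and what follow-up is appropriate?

A shallow last dip most likely means that the final molt is abnormal or incomplete. The signal normally falls because the larva stops feeding and seals its mouth, cutting off luciferin. A partial dip therefore suggests either that feeding never fully stops or that luciferin is entering through a leaky cuticle. The gene may be needed specifically for the transition to adulthood, as with timing genes whose loss makes the hypodermis mature early. Alternatively, it may act at every molt, with RNAi only becoming strong enough by the last one.

Start with the raw, individual traces on a log scale, since averaging worms that molt at different times, or smoothing heavily, can flatten a real dip. Compare dip depth, as a fraction of the preceding signal, with empty-vector controls on the same plate. Recovery to a normal adult signal suggests a completed molt, while a fading signal suggests a trapped or sick worm. A steep rise may mean leakage, rupture or, if it replaces the dip, failed shedding of the pharyngeal cuticle. If controls also have poor last dips, suspect food depletion and adjust the bacterial density.

The most informative follow-up is to watch 10 to 20 animals through that window, checking pumping every 20 to 30 minutes. Continued pumping indicates incomplete lethargus. If pumping stops normally, test the cuticle with Hoechst 33258, which stains hypodermal nuclei when the barrier is faulty. Use DIC to look for unshed cuticle, especially at the mouth, and vulval defects. Take these worms from the assay wells, since a shedding defect may not appear on agar. Also check for alae just after the third molt, which would indicate precocious development.

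To separate a stage-specific role from slow knockdown, begin RNAi in the parents and see whether earlier dips are affected. If that kills the embryos, auxin-induced degradation at chosen stages is the cleaner test. Confirm the phenotype with a non-overlapping RNAi clone or a mutant, in about three independent runs.

Score these dips by eye, blind to treatment, and report the fraction that are normal, partial, absent or replaced by a rise, because automatic detection can miss them and wrongly record a skipped molt.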